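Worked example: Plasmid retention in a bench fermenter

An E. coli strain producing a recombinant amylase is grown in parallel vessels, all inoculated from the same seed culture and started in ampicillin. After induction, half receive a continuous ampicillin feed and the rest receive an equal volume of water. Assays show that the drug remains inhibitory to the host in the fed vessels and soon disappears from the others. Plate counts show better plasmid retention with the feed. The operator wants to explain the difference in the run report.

Longer drug exposure is an ambiguous explanation when it has been achieved by lowering expression of the resistance gene. Such a change also reduces the cost of carrying the plasmid, and the constructs must be compared without antibiotic before selection gets the credit.

Here, every vessel received the same seed culture. The exposure was extended by a pump, with the resistance gene left as it was, so no difference between constructs competes with selection as an explanation. The standard analysis is appropriate.

For each sample, divide the dilution-corrected count on ampicillin agar by the count on plain agar. Average the replicate vessels, and subtract retention with water from retention with the drug feed. Present that difference over time alongside the measured ampicillin concentrations, marking the host's minimum inhibitory concentration on the plot.

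The report can conclude that replenishing ampicillin maintained selection against plasmid-free cells. No additional antibiotic-free run is needed for this conclusion, which applies to the feed rate and run length that were used.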